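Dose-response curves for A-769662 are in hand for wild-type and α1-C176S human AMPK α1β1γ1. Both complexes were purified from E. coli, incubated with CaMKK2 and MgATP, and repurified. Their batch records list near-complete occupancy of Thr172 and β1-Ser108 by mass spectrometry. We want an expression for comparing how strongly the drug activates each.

Ordinarily one compares fold activation, which misleads if Ser108 occupancy differs. Each preparation mixes molecules with and without that pocket-stabilising phosphate, so its rate is v = fP + (1 − f)U, where f is occupancy and P and U are the two forms' rates. Straight from bacteria, f is roughly a half for wild-type and near zero for C176S.

Here both received CaMKK2, and f is close to one, so v ≈ P. Calculate v(drug)/v(vehicle) at each dose, fit the curves, and compare them directly.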